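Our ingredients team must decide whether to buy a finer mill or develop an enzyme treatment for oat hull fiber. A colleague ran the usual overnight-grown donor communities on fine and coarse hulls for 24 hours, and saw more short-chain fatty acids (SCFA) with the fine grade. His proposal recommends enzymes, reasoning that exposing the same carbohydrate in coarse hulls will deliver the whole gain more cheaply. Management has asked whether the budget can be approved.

The proposal assumes that the entire gain comes from exposed carbohydrate. Some may come from having finer particles, which treated coarse hulls might not reproduce. Solids with no food value can give a modest SCFA boost that grows as they get smaller, and neither 5% glucose nor a full day's incubation can be relied on to remove it.

Before approval, he should culture at least five of the same donors with washed inert beads in both hull sizes, at several amounts between 0 and 500 mg per 2 mL. The crucial requirement is equal fermentable carbon with and without beads, as starvation could falsely reassure him. He should try both 5% glucose and a dose approximating the hulls' SCFA output, then fit SCFA ~ bead size + bead mass + (1 | donor).

If beads reproduce an appreciable share of the size gap at comparable surface area, he should lower the enzyme forecast. That comparison is approximate and untested. Experience across labs is also mixed, so he should measure the effect before applying any discount.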